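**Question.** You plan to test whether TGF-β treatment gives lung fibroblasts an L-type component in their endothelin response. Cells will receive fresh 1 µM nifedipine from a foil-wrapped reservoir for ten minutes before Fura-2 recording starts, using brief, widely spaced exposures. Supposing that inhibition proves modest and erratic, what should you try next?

**Model answer.** Light damage to the drug is the obvious suspect, but shielding and brief exposures make it unlikely.

The design equates a blocker's effect with its target's contribution, which fails whenever a second action influences the measurement. For example, an inhibitor of one route to amyloid clusters also disarms clusters made by another, exaggerating its own route's importance.

Here, an unrecorded calcium rise could lift baselines or empty stores. Variable suppression would follow, and be misread as channel induction.

Sparse evidence indicates that 1 µM nifedipine can itself raise calcium in lung fibroblasts. Before increasing the dose, challenge treated and untreated cultures with 50 mM KCl in place of equimolar NaCl, then endothelin. A response to endothelin alone argues against L-type involvement. Next, record fresh cells through two minutes of pre-drug baseline and the whole wash-in, against vehicle. If calcium rises, replace nifedipine with an unrelated blocker that proves silent alone.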